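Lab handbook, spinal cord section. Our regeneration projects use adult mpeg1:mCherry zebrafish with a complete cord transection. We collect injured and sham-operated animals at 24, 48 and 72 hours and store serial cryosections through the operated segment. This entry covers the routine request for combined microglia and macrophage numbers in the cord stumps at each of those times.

These counts arise from resident cells becoming activated while others arrive from outside, and either group may show little reporter. In acutely lesioned retina, many apparent macrophages lack mCherry although control leukocytes are essentially all labelled. Cord may differ, so measure the gap here.

1. Stain three or four non-adjacent sections per fish for L-plastin, with a far-red secondary and DAPI. This finds leukocytes independently of the transgene.
2. Count every intact nucleus surrounded by L-plastin, whatever its mCherry signal. Requiring red risks undercounting injured animals specifically. Skip engulfed pyknotic nuclei, which are cargo.
3. Report 100 × count / cord length in µm, because swelling distorts area.
4. At every time point, stain neighbouring sections for Mpx and with H&E, because L-plastin also labels other leukocytes. Macrophages are irregular and contain vacuoles and debris, while neutrophils have banded or segmented nuclei.
5. Report microglia plus macrophages only if macrophage morphology dominates and neutrophils are rare. Otherwise, subtract neutrophil density or report total leukocytes.
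6. Record 1 − (double-positive cells / L-plastin-positive cells) separately, to show the reporter's shortfall.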